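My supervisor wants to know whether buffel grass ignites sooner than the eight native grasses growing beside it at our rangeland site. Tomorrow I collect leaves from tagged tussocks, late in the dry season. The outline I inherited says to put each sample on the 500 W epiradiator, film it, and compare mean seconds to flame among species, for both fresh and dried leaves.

An ignition delay is the time a leaf needs to heat up and release enough gas to flame. Thin blades touching this disc may need almost none, so the outline risks measuring only how fast I let go. More tussocks would not rescue that.

I will slow the heating with a 2-mm mesh platform 1 cm over the disc, checking for 370–400 °C on the bare mesh with vertical airflow at 0.1 m/s. Loads of 0.2 g, snipped to 2 cm, should then take around 1–4 s, which I can count at 25 frames per second.

The recipe is not widely verified, so my extremes go first. Instant flame from the finest dry leaves means raising the platform, while mere smouldering from the wettest means lowering it. Then I will fix the height and choose replication from the pilot variance.

Fresh leaves will stay sealed and be burned within 48 hours. Matching portions get at least 48 hours at 70 °C, which will help show whether any buffel difference simply reflects moisture.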